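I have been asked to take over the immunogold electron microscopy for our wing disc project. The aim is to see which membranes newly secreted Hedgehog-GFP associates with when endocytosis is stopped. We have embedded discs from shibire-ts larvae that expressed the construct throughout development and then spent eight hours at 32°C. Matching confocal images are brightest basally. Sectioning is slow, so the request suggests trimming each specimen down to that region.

A hasty micrograph would label basal gold as new Hedgehog, although these discs contain older protein too. Constitutive expression gives basal buildup under the block, whereas simultaneous induction gives apically biased puncta without it. Trimming could discard the region I most need.

I will prepare fresh larvae carrying Gal80ts, with wild-type Dynamin in producing cells, and shift them from 18°C to 32°C for eight hours. Because the apical bias is qualitative, I will check full-depth confocal stacks against uninduced and constitutive controls, then cut sections spanning lumen to base.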